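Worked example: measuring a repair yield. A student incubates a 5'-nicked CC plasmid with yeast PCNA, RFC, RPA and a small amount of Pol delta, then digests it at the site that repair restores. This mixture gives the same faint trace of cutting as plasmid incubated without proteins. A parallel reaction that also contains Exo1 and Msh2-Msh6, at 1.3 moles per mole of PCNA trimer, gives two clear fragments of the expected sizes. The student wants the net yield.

Subtract the control's cut fraction from that of the complete reaction in the ordinary way. This would mislead if Pol delta were abundant enough to restore the site by strand displacement, because a slight excess of Msh2-Msh6 over PCNA nearly abolishes that signal until a nuclease is supplied. Here, however, the polymerase mixture gives no more cutting than untreated plasmid. There is no displacement background to suppress, and the faint trace belongs to the substrate. The difference between the two lanes is therefore a sound measure of net repair.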